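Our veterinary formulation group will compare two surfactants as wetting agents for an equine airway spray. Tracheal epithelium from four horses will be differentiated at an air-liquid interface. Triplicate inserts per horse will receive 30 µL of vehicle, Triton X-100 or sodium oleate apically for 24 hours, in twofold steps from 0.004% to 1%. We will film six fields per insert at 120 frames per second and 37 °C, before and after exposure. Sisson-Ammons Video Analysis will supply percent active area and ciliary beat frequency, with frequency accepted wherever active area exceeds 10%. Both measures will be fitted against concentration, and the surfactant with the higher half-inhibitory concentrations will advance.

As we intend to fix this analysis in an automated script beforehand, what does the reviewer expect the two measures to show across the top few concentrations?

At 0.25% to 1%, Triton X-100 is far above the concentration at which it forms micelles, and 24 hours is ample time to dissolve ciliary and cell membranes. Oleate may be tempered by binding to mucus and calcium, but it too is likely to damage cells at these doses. Real beating should largely cease, so the question is what a film of dead epithelium looks like to the program. It counts pixels whose brightness oscillates, without knowing whether they belong to attached, living cells. A lysed culture may contain moving fragments and detached cells, and stronger doses could release more of them.

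Reported area could therefore stay substantial or climb again across the top concentrations, accompanied by plausible frequencies. I cannot say how large this would be on your microscope, but the 10% rule offers no independent protection, because both measures come from the same signal. Either curve could flatten or reverse and advance the harsher surfactant.

I recommend establishing survival on each filmed insert with resazurin, supported by lactate dehydrogenase release, and fixing that criterion in the script. Destroyed inserts should be reported as cytotoxic and omitted from both the area and frequency fits. Compare the surfactants on surviving tissue and on where killing begins, reporting the highest harmless and lowest harmful doses if too few points remain to fit.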